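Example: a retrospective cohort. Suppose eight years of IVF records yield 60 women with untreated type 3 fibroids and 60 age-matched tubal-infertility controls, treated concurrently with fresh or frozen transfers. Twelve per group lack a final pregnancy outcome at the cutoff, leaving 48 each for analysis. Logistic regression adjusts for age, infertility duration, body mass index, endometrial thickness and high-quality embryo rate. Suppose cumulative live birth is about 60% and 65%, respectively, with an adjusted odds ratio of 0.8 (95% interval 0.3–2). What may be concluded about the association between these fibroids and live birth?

These data show no clear association between untreated type 3 fibroids and cumulative live birth, but they are too imprecise to establish that the fibroids are harmless.

The five-point gap amounts to about two births, roughly 29 versus 31 among 48 women. The adjusted interval runs from 70% lower odds to doubled odds, so it includes substantial harm, no effect and benefit.

Could excluding women with unfinished outcomes have distorted the comparison? Their prospects would have to differ markedly between groups, beyond the difference among those analysed. Both groups were treated concurrently, faced the same cutoff and lost the same 20%, and nothing suggests such an imbalance. Even if the excluded controls eventually had three more births than the excluded fibroid patients, the gap would be only about eight points, still well within sampling error. The exclusions may shift both absolute rates, but are unlikely to change the reading.

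Report that no significant difference was detected and that a clinically important reduction remains possible.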